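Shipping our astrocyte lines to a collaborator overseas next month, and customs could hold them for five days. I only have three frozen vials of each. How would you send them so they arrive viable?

I'd send them frozen in a charged liquid nitrogen dry shipper, which typically holds for ten days or more.

1. Thaw one vial per line now, expand it and bank about ten more. Check mycoplasma and test a thaw.
2. Send two new vials per line, keeping your originals and a backup shipment.
3. Arrange the transfer agreement, import permits and customs broker beforehand, declaring any bovine serum.
4. Ship on a Monday with a temperature logger and thawing instructions.

If you can't borrow a dry shipper, use about 20 kg of dry ice in a thick insulated box, labelled UN1845, with a courier who will replenish it during customs holds. Live flasks are too risky with that delay. Have your collaborator transfer the vials straight into nitrogen storage.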